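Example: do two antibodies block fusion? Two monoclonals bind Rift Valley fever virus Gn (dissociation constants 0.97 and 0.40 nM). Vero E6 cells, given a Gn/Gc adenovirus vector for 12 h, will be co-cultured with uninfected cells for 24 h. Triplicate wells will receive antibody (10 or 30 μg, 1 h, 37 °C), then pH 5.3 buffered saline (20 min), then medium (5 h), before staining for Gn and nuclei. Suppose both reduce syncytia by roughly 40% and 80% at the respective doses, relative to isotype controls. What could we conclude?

Let's start with what makes a syncytium. Acid rearranges surface Gn/Gc, letting Gc merge neighbouring membranes, and we count nuclei sharing a cytoplasm. An antibody that bound without interfering should leave that count at the isotype level.

Could we be seeing blocked attachment instead? Our cells have had 24 hours to make contact before antibody arrives, and the acid bypasses endocytosis. Blocking attachment alone is therefore unlikely to remove 80% of syncytia. Gn shields Gc's fusion loops, so an antibody holding Gn in place, or obstructing the membranes' approach, has a plausible route to inhibiting fusion.

Could the antibodies hide or remove Gn? They might compete with our staining antibody, but fused cells would still show clustered nuclei, and five more hours of synthesis supplies fresh Gn. Internalization would have to clear much of an overexpressed, continually replenished surface pool within an hour. That seems a less likely explanation, and surface staining just before the acid step would check it.

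Now we can compare dose with affinity. Assuming roughly 1 mL per well, we have about 70 and 200 nM IgG, far above either dissociation constant. Why would inhibition still be rising? Those constants need not describe binding to assembled Gn/Gc in tight cell contacts at pH 5.3, and a few unblocked complexes may suffice for fusion. The dose response is therefore reasonable, though we can't read it as simple occupancy.

We can conclude that both antibodies inhibit acid-triggered, Gn/Gc-mediated cell fusion in a dose-dependent way, with similar activity at these doses. That supports a block after attachment, plausibly by hindering the rearrangement that frees Gc. It doesn't identify the exact molecular step, exclude an additional effect on attachment, or show how much fusion inhibition contributes to neutralizing virions.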